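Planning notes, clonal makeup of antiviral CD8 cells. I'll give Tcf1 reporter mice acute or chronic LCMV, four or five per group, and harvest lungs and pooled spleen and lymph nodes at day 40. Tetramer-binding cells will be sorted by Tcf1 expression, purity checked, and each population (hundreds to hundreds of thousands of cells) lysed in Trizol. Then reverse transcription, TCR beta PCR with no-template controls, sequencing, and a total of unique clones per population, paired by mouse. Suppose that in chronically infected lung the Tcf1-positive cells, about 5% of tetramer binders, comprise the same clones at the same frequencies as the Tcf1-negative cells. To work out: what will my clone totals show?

Your two lung populations share a mouse, a tetramer and a protocol, but they differ in how many cells enter the tube. At 5% versus 95%, the Tcf1-positive sample has about 19 times fewer. Pairing by mouse won't cancel this, because the imbalance points the same way in every animal.

It would be harmless only if every clone were common enough to appear in the smaller sample. As a rough illustration, 10,000 tetramer binders give you 500 positive and 9,500 negative cells. A clone at 0.1% has about a 40% chance of being present among the positives and is almost certain to be among the negatives. At 0.01%, the chances are about 5% and 60%. Antiviral repertoires usually have a few dominant clones and a tail of rare ones, so the gap is likely to be substantial, even if chronic infection has narrowed the repertoire. Losses during Trizol extraction and reverse transcription from a few hundred cells could widen it. Deeper sequencing cannot recover clones that never entered the tube.

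Your totals will therefore most likely show fewer unique clones in the Tcf1-positive population, despite identical underlying composition, with its clones looking largely like a subset of the negative population's. The gap depends on the rare tail and should be well under 19-fold. To compare richness, sort equal cell numbers from both populations, ideally with several matched Tcf1-negative aliquots to show what sampling alone produces. Match inputs across tissues and infections too. Equalising reads alone won't fix this, although comparing frequencies of the abundant clones should reveal the similarity.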